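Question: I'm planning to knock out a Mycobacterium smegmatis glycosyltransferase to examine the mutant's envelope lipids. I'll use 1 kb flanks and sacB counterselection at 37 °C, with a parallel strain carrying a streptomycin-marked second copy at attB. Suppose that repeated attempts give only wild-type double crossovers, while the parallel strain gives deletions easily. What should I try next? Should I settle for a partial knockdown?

Best answer: You would be inferring that a cell can't live from a procedure that asks it to do several other things too. Any test with extra demands loses the candidates that fail only those. Immunologists meet this when they screen T cells for multiplication against a tumour: some good killers barely divide, possibly because division needs additional stimulation.

Here the extra demands are recombining, keeping up with wild-type siblings and surviving sucrose. A second copy may ease any of them, so you could be giving up on a null that would grow well.

Even a deletion obtainable only in the merodiploid can be viable without the extra copy. Confirm the native deletion, then transform that strain with an empty kanamycin-marked attB vector and, separately, an equal amount of the same vector carrying your gene. Select with kanamycin only and wait for slow growers. Find streptomycin-sensitive colonies, and check by PCR and Southern blot that the empty-vector ones have no intact copy.

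If only the gene-carrying vector swaps in, essentiality is well supported and a knockdown makes sense. If verified swaps per microgram are similar, you have your knockout for the lipid work.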